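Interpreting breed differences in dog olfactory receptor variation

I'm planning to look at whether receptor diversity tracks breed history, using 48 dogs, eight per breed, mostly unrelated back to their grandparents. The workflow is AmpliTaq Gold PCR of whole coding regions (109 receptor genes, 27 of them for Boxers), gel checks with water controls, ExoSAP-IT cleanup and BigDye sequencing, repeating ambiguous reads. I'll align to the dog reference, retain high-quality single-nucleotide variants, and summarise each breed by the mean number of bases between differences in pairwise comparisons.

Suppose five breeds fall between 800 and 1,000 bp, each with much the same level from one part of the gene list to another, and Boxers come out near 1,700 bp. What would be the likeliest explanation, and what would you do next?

Boxers were sequenced at only 27 of the 109 genes, so could that subset simply be less variable? It would need roughly half the usual diversity, yet the other five breeds show similar levels across the gene list, making gene selection an unlikely explanation. One difference per 1,700 bp, against about 900, most likely means that Boxers really have about half the receptor diversity, consistent with a small founding population, inbreeding or popular sires.

Next, I would compare all breeds on the shared 27 genes using the existing data, bootstrapping for confidence intervals, then examine neutral markers or runs of homozygosity. Breed history predicts reduced diversity across the Boxer genome too.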